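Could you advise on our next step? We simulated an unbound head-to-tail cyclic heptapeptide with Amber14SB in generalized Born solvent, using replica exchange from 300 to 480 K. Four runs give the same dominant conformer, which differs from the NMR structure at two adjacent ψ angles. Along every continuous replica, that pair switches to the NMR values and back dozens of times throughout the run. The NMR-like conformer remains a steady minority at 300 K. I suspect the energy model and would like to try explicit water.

Go ahead with the solvent comparison. Agreement among cyclic peptide runs is misleading when neighboring ψ angles must turn together and never do, or do so in only one direction. Your replicas repeatedly enter and leave the experimental basin along exactly the angles in question. They find it without difficulty and give it little weight, so it is reasonable to read the result as the model's equilibrium preference. You have no need for a hotter ladder.

1. Confirm that the simulated protonation states and temperature match the NMR sample, and that the spectra were recorded in water.
2. Keep Amber14SB and change to explicit water, adding enough replicas to maintain exchange.
3. Discard equilibration, confirm that the new runs also interconvert, and estimate both populations at 300 K with errors from independent runs.
4. Compare ensemble-averaged NOE distances and couplings with the measurements.

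A shift toward experiment would implicate the solvent treatment. If the preference stays, examine the torsion parameters next, since your present data do not say which part of the model is responsible.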